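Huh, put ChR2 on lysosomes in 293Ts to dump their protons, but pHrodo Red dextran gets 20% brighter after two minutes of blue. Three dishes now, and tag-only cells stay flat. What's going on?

Your lysosomes are very probably acidifying. In 293Ts, lysosomal ChR2 lowers pH while the V-ATPase is running, and raises it only when the pump is blocked. pHrodo Red brightens as pH falls, and three dishes with flat tag-only controls make a simple light artefact unlikely.

ChR2 passes sodium, potassium and some calcium as well as protons. The V-ATPase is held back by the lumen-positive voltage it builds, so letting luminal cations out can allow it to pump harder. If that outweighs the proton leak through the channel, pH drops. That mechanism is plausible but unproven.

The main alternative is that intensity changed without pH changing, because lysosomes shrank, clustered or moved into focus. Load pHrodo Red dextran together with Alexa Fluor 647 dextran, around 50 µg/ml each overnight, chase for three to four hours, and take the ratio. Neither imaging wavelength should drive ChR2 much. A rising ratio means acidification, while both channels rising together points to movement or concentration. If your construct has a red tag, also illuminate a dish without dextran to check its contribution.

In the same session, give 100 to 200 nM bafilomycin for 10 to 15 minutes before the light, and compare with bafilomycin in the dark, since the baseline will drift. With the pump blocked, light should dim pHrodo instead, revealing the proton leak you expected. Finish by calibrating with 10 µM each of nigericin and monensin in high-potassium buffers from pH 4 to 6.5. pHrodo Red's response flattens at the acidic end, so 20% could be a sizeable shift. If bafilomycin makes no difference, check whether much of the dextran is still in endosomes, and compare a nonconducting ChR2 mutant.

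To raise pH without inhibitors, switch to the lysosome-targeted chloride pump NpHR3.0, a halorhodopsin, with 594 nm light. Read it with lysosomal pHluorin under dim 488 nm light, which should brighten over one to three minutes. An inward proton pump such as a xenorhodopsin is another option, though you'd need to validate targeting. Avoid Arch, which pumps protons into the lumen. Bafilomycin or 10 to 20 mM ammonium chloride will do if you don't need light control.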